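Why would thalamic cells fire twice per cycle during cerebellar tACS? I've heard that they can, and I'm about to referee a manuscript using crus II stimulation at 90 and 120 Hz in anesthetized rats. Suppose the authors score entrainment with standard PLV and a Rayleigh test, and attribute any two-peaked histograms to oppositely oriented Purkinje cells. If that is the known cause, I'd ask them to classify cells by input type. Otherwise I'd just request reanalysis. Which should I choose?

Request the reanalysis, because the cause is unknown. Purkinje cells with different orientations might respond on opposite half-cycles, but nobody has shown that this produces the peaks. A histogram's shape cannot assign a cell an input type.

The effect on the statistics is certain whatever the cause. Spikes half a cycle apart contribute opposing vectors, so two equal peaks give a PLV near zero however narrow they are. The Rayleigh test fails in the same way, and switching to pairwise phase consistency won't help. At these authors' frequencies, two peaks are the dominant response.

Ask for phase histograms and for both |mean(exp(iθ))| and |mean(exp(2iθ))|, calculated from the N spike phases θ of every cell at each frequency. A reasonable criterion for responsiveness is that the larger exceeds 4.2/√N. Responsive cells count as bimodal only if the doubled-phase score is the larger one. For those cells, request waveforms and residual artifact across phases to exclude contamination and spike loss.

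In your report, require the revised entrainment figures and ask that the Purkinje explanation be presented as a hypothesis.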